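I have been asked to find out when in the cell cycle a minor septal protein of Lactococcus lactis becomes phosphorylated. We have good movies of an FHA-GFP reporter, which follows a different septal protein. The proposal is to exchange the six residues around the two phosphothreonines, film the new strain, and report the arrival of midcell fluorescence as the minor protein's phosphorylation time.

That timing means nothing until I know whose phosphate the reporter sees. After the exchange it may still follow the old protein, perhaps more faintly, and ignore the new one. A contact outside the motif could hold it there, or the old protein could supply most of the accessible phosphothreonine. I would then be timing the wrong protein.

So I will first confirm that both chimeras are phosphorylated, change each threonine to alanine separately, and see which change removes the signal, checking cell shape in our imaging medium.

If the old protein still recruits, I will model the domain with both complete phosphoproteins and look for contacts unique to it. I will mutate those in the substrate, the reporter and both, checking phosphorylation, reporter level and aggregation. If FHA domains with other preferences also follow it, I will suspect availability.

I could then transfer the extra surface with the motif into the minor protein, in a strain lacking the old site, but that is unproven. I will only time a signal that requires both the kinase and the new threonine.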